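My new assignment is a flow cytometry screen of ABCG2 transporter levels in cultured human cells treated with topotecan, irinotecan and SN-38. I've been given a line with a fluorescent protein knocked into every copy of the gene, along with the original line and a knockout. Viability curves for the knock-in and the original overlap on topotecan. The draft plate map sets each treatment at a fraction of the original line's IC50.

That overlap only vouches for topotecan. The fusion could protect severalfold less against either relative, and I'd be measuring fluorescence in dying cells. First I'll get viability curves for original, knock-in and knockout on each compound in the same run. A lower IC50 won't make me discard the knock-in, as long as it sits far above the knockout's every time. If it comes close, I'll move the tag. Then I'll redraw the plate map around the knock-in's IC50s and make that line the baseline for any further edits.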